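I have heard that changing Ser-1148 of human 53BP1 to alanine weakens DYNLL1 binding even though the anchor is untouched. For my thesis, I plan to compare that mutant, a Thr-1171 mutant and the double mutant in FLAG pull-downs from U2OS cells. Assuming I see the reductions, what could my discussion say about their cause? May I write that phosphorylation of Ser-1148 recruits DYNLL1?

Compare wild type and all three mutants after confirmed, complete dephosphorylation before you name a cause. Run untreated portions too, with an anchor-disabled control for background. A deficit that survives treatment shows that the residue itself matters. If phosphatase lowers wild type to a mutant's level without affecting that mutant, phosphate at the site probably matters.

You can state the effect firmly. The Ser-1148 change reduces binding modestly, the Thr-1171 change reduces it more, and together they reduce it further without abolishing it. Your proposed sentence goes too far, since binding needs no phosphate and is not significantly altered by irradiation.

For now, write: "These substitutions probably weaken the binding sites directly, as Ser-1148 is predicted to lie at the end of the strand held by DYNLL1, although basal phosphorylation may contribute."

For further phosphosite work, first try a mutant that preserves both entire binding strands, and verify its binding. Keep "probably" in the thesis, and leave out the claim of recruitment by phosphorylation.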